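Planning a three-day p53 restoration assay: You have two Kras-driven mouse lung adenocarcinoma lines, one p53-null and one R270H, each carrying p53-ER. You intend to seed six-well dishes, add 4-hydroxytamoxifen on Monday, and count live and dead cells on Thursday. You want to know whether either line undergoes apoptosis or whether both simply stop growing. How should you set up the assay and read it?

**Likely problem.** Dishes alone may suggest that p53 only arrests cells that it can also kill. Lines of these genotypes slow down on plastic and in Matrigel, but their apoptosis at 72 hours can be detectable only in Matrigel. Tumors in this model show both responses.

**Cause.** This is unresolved. The gel may allow death that plastic does not, or it may trap dying cells that a wash would remove.

**What to do.** Measure death in both formats.

1. Embed each line in Matrigel and DMEM/F12 mixed 3:2, and seed the dishes in parallel.
2. Treat with 100 nM 4-hydroxytamoxifen or vehicle. Include cells lacking p53-ER in each format. If the drug kills them, sort out that toxicity before continuing.
3. After 72 hours, stain with calcein AM and ethidium homodimer. Compare treated gels with vehicle gels, and treated dishes with vehicle dishes.
4. Establish that the death is apoptotic. One option is to fix spare gels in 2% paraformaldehyde and then 1% glutaraldehyde, for an hour each, and stain overnight for cleaved caspase-3 at 1:200.

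**If the claim extends to tumors.** Gel cultures are an imperfect guide. Run TUNEL on tumors 24 hours after restoring p53, and score high-grade lesions separately.

**Check your own cells.** Not every lab sees the same difference between formats. At 24, 48 and 72 hours, score caspase-positive cells against vehicle in gels, washed monolayers, and monolayers combined with all floating cells. Save the cells from every medium change. This shows whether lost cells explain any gap.

- If nothing rises, confirm p21 induction and test the stain on cells known to be apoptotic.
- If washed monolayers rise as much as gels, continue with dishes.
- If they match only with floating cells added, count those every time.
- If gels still show more apoptosis, keep both formats and report each.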